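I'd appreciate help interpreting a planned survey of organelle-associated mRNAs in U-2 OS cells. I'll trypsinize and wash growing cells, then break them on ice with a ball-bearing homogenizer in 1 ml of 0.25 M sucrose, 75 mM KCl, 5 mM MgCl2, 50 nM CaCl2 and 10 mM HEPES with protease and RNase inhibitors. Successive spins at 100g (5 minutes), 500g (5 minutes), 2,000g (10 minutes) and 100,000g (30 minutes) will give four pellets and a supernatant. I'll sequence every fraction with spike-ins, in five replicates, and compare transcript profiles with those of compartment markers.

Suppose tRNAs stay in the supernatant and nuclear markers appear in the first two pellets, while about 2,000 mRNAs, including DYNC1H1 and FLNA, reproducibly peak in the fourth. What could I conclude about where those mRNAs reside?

An mRNA leaving a broken cell may be attached to an organelle, held in a granule, or free in the cytosol with ribosomes on it. The cold buffer with 5 mM magnesium preserves ribosome binding, so free messages will largely travel as polysomes. The first three spins remove unbroken cells, nuclei and larger organelle fragments. Everything else then faces a single jump from 2,000g to 100,000g, which collects microsomes, remaining mitochondria, small vesicles and large ribonucleoprotein particles together.

The main question is whether free polysomes join them. A small tube at this force has a clearing factor of very roughly 50 to 150, depending on the rotor, so 30 minutes will clear particles above about 100 to 300 S. Polysomes run from somewhat over 100 S to many hundreds, so much of the translated cytosolic mRNA should pellet. Transfer RNAs, at about 4 S, stay behind regardless. Their presence in the supernatant therefore says nothing about where cytosolic mRNA goes, and the nuclear markers validate only the early spins.

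DYNC1H1 and FLNA fit this explanation well. Their coding regions are roughly 14 and 8 kb, can carry many ribosomes, and encode proteins without ER signal sequences. They would be expected in the fourth pellet with no organelle attachment at all. Spike-ins would measure that recovery accurately, but a matching organelle marker profile would show only that the two sediment together.

The supportable conclusion is that these 2,000 mRNAs are mostly outside the nucleus and in particles that pellet at 100,000g. Many, probably including both named transcripts, will be ordinary cytosolic polysomal mRNAs, mixed with some that are truly membrane-bound. Assigning residence requires a different separation, preferably equilibrium flotation, in which membranes rise and free polysomes remain in the dense layer. Testing whether mild detergent shifts a transcript, and imaging selected candidates by single-molecule FISH, would then support any organelle assignment.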